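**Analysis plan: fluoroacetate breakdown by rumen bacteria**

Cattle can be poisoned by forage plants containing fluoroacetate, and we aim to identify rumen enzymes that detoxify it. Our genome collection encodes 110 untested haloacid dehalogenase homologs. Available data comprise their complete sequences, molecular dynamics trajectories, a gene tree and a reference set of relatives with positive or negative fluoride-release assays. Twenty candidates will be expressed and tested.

Conventional selection favors narrow halide pockets or proximity to known defluorinators on the tree, but neither cleanly separates active from inactive homologs. Because the C-terminus and other residues outside the pocket influence specificity, we will rank by whole sequence.

A 1,000-tree random forest will learn the reference labels from one-hot encoded variable alignment columns, with termini retained. Sixteen diverse high-ranking candidates and four lower-ranking ones will be assayed. As validation remains limited, we will first benchmark against nearest-homolog assignment on held-out clusters, and select for diversity if both fail.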